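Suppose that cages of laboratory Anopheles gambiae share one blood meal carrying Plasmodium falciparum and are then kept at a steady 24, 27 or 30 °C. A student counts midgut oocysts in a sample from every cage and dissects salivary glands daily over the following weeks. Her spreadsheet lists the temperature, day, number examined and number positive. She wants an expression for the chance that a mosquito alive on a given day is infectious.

A gland-positive mosquito must establish oocysts (probability O), have that infection succeed (conditional probability C), and finish development by day t (conditional probability F(t)). Multiplying gives p(t) = O × C × F(t). Eventually F reaches one, so estimate C at each temperature as plateau gland prevalence divided by O.

Using oocysts alone assumes C = 1. That nearly holds at moderate temperatures, but C plunges above 28 °C, to around one-seventh at 30 °C, despite rapid development. That value is thinly supported, so check it with independent feeds.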